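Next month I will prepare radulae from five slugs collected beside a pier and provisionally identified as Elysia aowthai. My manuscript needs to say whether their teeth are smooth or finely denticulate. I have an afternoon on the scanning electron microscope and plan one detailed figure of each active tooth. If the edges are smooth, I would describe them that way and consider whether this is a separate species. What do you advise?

Spend the afternoon on both limbs of each radula. This species can have smooth and finely denticulate teeth within one animal, and why remains unknown. Although the evidence is slim, denticles can be present on an older descending tooth while the active tooth appears smooth. Write "smooth" only after viewing every accessible clean, intact edge, and say what you covered. Figure both states, with positions, wherever they coexist. Denticulation alone cannot justify a split here, so keep your provisional identification unless tooth tips, pericardium, dorsal sinuses and DNA support changing it.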